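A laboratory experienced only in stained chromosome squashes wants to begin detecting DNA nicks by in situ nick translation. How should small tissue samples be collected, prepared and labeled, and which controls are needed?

Start with lightly formaldehyde-fixed cells and a fluorescent nucleotide. The main change from ordinary squashing is that preparation must not create breaks, so omit HCl hydrolysis, heating and aceto-orcein. Avoid the usual 45% acetic acid too, even with formaldehyde added, since a few minutes in it may create breaks that the polymerase would label.

Dissect pieces of 1 to 2 mm into cold PBS and fix within minutes in 2 to 4% buffered formaldehyde for 15 to 20 minutes. Rinse, tease apart and squash in PBS on adhesive slides. Freeze on dry ice, flick off the coverslip, and permeabilize in 0.5% Triton X-100 for 10 minutes. Use cryosections for tough tissue. If well-spread chromosomes are essential, use brief, cold 3:1 methanol/acetic acid, or try 13% acetic acid/4% formaldehyde for 4 to 5 minutes. Either may still add nicks, so check the background against acid-free slides.

Apply about 30 µl of 50 mM Tris at pH 7.5, 5 mM magnesium chloride, 1 mM DTT and 50 µg/ml BSA, containing 20 µM each of dATP, dCTP and dGTP, 10 µM fluorescent dUTP, and E. coli DNA polymerase I. Start near 20 U/ml and titrate upward. Buy the polymerase separately, because probe-labeling nick translation mixes contain DNase. Incubate under a coverslip in a dark, humid box for 30 minutes at room temperature. Stop in 20 mM EDTA, wash three times in PBS, and mount with DAPI and antifade. Without a fluorescence microscope, use digoxigenin-dUTP, a peroxidase-conjugated antibody and DAB, doing any peroxide block after labeling because peroxide nicks DNA.

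Every run needs a no-polymerase slide for background, untreated tissue processed alongside for baseline breaks, and a positive control given about 1 U/ml DNase I for 10 minutes in magnesium-containing buffer. Keep that slide in its own jar. If it is weak, improve permeabilization or replace the polymerase. If untreated tissue is bright, handle it more gently, reduce any acid exposure and shorten labeling.

Get these controls working first, then compare at least three specimens per group at fixed exposure. Score fragmented nuclei separately, since dying cells label strongly, and remember that S-phase nuclei contain natural nicks.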